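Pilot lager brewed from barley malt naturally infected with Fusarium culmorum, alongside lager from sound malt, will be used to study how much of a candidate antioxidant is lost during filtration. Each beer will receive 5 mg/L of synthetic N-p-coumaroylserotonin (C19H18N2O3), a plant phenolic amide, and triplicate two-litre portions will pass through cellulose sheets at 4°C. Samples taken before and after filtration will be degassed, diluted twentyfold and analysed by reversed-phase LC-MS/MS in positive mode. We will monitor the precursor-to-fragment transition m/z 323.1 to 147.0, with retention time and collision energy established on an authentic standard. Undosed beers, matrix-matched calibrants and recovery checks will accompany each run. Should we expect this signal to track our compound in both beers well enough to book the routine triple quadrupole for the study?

Does the transition fit the molecule? The formula gives a neutral mass of 322.13 and a protonated ion at 323.14, and amide cleavage yields the coumaroyl ion at 147.04. Diluting 5 mg/L twentyfold leaves 250 µg/L, so even a 90% loss should be easy to measure on a triple quadrupole.

Could the infected barley have made the same signal? Cereals respond to Fusarium by producing phenolic amides, including serotonin conjugates, so some authentic compound could reach the beer. Other coumaroyl amides also give the 147 fragment. An interferent must, however, share both precursor mass and retention time, and it would need a signal equivalent to 250 µg/L in the original beer to add even 5% to the dose. I would expect trace amounts after brewing, and the undosed beers will measure any contribution directly.

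Might filtration change the response without removing the compound? The sheets could strip substances that suppress ionisation, making the filtrate read high, and infected malt could exaggerate that difference. Twentyfold dilution should shrink this effect considerably, while matrix-matched calibrants and recovery checks would expose what remains.

Will the molecule itself stay intact between samples? Its hydroxyindole can oxidise, and its double bond can switch from trans to cis under ultraviolet light. Yet lager is acidic, low in oxygen and here held at 4°C, all of which slow oxidation, and the amide will barely hydrolyse. Beer is normally kept from strong light, and any cis isomer would retain the transition, appearing as an extra peak in the recovery samples. Binding to haze that the sheets then remove would be a real filtration loss, which is what the study seeks to measure. None of this suggests a hidden bias large enough to matter at this dose.

Yes, I am confident that this signal should track the added compound well enough in both lagers. The dose is generous and the controls cover the plausible interferences, so I would book the routine instrument and proceed.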